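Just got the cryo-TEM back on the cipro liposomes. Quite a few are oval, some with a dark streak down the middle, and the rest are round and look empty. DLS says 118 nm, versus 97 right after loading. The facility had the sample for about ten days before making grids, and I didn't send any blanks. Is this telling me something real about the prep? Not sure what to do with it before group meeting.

The streaks are very likely ciprofloxacin nanocrystals stretching the vesicles into ovals, which could also explain the larger DLS size. They're real, but may not represent your fresh prep. Cipro often stays dissolved inside liposomes, and freezing and thawing is a known way to crystallise it, so first ask the facility how they stored the tube and whether it could have frozen.

If it stayed liquid, the next candidate is precipitation during loading or storage, which is more likely at high drug-to-lipid ratios. The round vesicles aren't necessarily empty, since dissolved drug gives little contrast.

Before the meeting, check which tube gave 118 nm, then measure size and free drug on your own refrigerated stock and any returned sample. If yours is still near 97 nm and theirs is larger, suspect handling. Freeze and thaw a small aliquot to see whether it reproduces the shift, though aggregation also raises size. Count the streaked fraction across a few hundred vesicles too.

I'd present it as "probable drug crystals, timing unknown" and propose imaging blanks, fresh loaded liposomes, and refrigerated and frozen portions, with grids made on arrival. If freezing is responsible, specify 2 to 8°C next time. If fresh samples have streaks, lower the loading, or keep them if the release rate suits you, since crystals tend to slow it.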